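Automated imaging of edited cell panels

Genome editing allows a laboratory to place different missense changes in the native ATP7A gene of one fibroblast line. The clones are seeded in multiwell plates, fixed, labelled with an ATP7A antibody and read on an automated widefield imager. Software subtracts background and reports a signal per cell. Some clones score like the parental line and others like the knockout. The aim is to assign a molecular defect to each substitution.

The score is a poor measure of abundance. Native ATP7A stands out chiefly when it is concentrated in the trans-Golgi network (TGN). A normal quantity spread thinly may be subtracted with the background, and imaging more cells does not remove that bias. Work through the panel as follows.

1. Treat one set of wells with the copper chelator bathocuproine disulphonate and another with copper. Co-stain for a Golgi marker, and put parental and knockout cells on each plate. The copper-loaded parental wells show how dispersed protein scores on your instrument.

2. Call a Golgi signal regulated if copper removes it and trapped if it remains. Label clones that are blank in both treatments as unresolved.

3. Western blot every unresolved clone beside both controls. This step matters most, because extraction allows protein to be measured wherever it lay in the cell. A normal band shows failure to concentrate in the TGN, which is the leading expectation when RNA is normal.

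4. For weak or absent bands, quantify the transcript and sequence RT-PCR products across the edited exon. A substitution can cause exon skipping while leaving total RNA unchanged, so both tests are needed.

5. Where RNA is normal but protein is reduced, suspect instability. Blot cultures grown at 30 °C and 37 °C together. A gain at 30 °C supports misfolding.

6. Express each variant cDNA in yeast lacking the copper pump Ccc2, verify expression and test growth under iron limitation. Rescue shows activity but bypasses any splicing fault in the clone.

The expectation in step 3 rests on few lines, so check each clone. It may not extend to truncations, and overexpression or more sensitive optics may reveal dispersed protein. Use fractionation or surface labelling before assigning that protein to vesicles or the plasma membrane.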